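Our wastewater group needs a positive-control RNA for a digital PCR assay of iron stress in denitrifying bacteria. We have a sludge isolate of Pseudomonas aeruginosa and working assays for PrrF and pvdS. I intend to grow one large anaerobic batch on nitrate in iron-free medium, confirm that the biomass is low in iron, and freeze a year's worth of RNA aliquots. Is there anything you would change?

That batch could be a nearly negative control. Iron omission during nitrate respiration gives stalled, iron-poor biomass with little induction of your targets. For growing cells rich in PrrF and pvdS, add calprotectin, which captures Fe(II), to medium containing 5 µM Fe(II) and 1 mM calcium. Reports are mixed and your isolate may differ, so try 0, 10 and 20 µM for roughly 8 hours at 37°C. Make your stock with the smallest dose that elevates PrrF as viable counts rise, and accept it on transcript levels rather than iron content.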